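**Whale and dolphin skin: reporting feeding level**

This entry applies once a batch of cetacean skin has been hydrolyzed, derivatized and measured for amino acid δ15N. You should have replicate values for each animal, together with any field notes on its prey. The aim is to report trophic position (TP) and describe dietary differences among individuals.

1. Calculate TP = 1 + (Pro − Phe − 3.1)/4.5, because the standard glutamic acid equation can run two levels low.
2. Before reporting, check each species, tissue and population against known diets (one plus diet-weighted prey TP), rejecting bad mismatches. Norwegian killer whale skin gives reasonable values, but results elsewhere are mixed.
3. Compare only within one population and tissue, because species can be misranked.
4. Seek modest differences by clustering untransformed multi-amino-acid profiles (Euclidean distance, complete linkage), labeled from known feeders, because TP and threonine can both miss them.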